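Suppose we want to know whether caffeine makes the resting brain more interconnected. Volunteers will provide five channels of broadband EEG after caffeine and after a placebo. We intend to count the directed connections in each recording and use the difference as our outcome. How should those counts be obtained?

Each signal arises from earlier activity plus noise, perhaps as y(t) = a·y(t−1) + b·x(t−1)² + e(t). For zero-mean Gaussian x, x and x² are uncorrelated, so linear modelling can miss this input. Simulated five-channel networks suffer further: two such links from one driver give partial directed coherence (PDC) many false connections despite surrogate testing. That would corrupt our counts.

Information captures squared dependence too. Select the past values that best inform y's next value, then calculate the share uniquely supplied by x. This is partial mutual information on mixed embedding (PMIME). Use nearest-neighbour estimates and lags up to 5 samples, or more for longer delays, and count nonzero scores. Compare with PDC tested against 100 phase-shuffled surrogates at p < 0.05.

Success is not guaranteed, as laboratories' findings vary and PMIME struggles with band-limited coupling. Count both methods' errors in about 100 simulations resembling the EEG, with and without squared links. Calculate the caffeine effect with PMIME if it passes, and withhold the counts if neither method does.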